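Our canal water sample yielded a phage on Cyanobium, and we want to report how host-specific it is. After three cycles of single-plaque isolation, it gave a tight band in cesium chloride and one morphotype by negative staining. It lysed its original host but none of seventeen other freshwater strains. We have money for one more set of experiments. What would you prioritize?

A tight band arises when particles share a density, and a single morphotype when they share a shape. One phage produces those observations, but so can two with very different genomes. Such partners can also reappear in individual plaques after repeated isolation. This is thinly documented, so nobody can give you reliable odds, and a narrow host range does not exclude it.

Spend the money on deep sequencing of the material you put on the panel. Digest unpackaged DNA first, then extract and sequence what the particles protect. Ask for a de novo assembly of all clean reads, with every contig and the unmapped reads returned. Count the complete viral genomes, checking each for terminase, portal and capsid genes.

With one genome covering essentially all viral reads, you can report one detectable phage that lysed only its isolation host. With more, design distinguishing primers and test several newly picked plaque lysates, plus uninfected Cyanobium to check for a prophage. Amplify and resequence any lysate bearing just one marker. If all bear both, report two co-occurring phages and assign the narrow range to their shared stock.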